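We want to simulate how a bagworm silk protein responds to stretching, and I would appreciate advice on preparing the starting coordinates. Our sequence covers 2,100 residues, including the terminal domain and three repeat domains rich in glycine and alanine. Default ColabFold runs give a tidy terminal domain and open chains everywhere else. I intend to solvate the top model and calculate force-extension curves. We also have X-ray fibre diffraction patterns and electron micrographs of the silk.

Your curves will depend heavily on the starting conformation, since straightening a coil and pulling apart a hydrogen-bonded fold are very different processes. Ordinary equilibration is unlikely to repair a wrong choice at this size.

Those open chains may reflect missing input. ColabFold searches with MMseqs2, which can align a terminal domain well and leave low-complexity repeats almost bare. Jackhmmer can retrieve hundreds of times as many sequences, sometimes turning coil into a consistent fold. Choosing the best of five models cannot reveal this, because all five draw on one search. Do the following before spending simulation time.

1. Divide the sequence into pieces shorter than about 1,000 residues without cutting domains. Leave the repeats unmasked, or you will discard the information you need.
2. Search every piece with Jackhmmer against UniRef90, small BFD and MGnify, and combine the results. Start by keeping hits with at least 50% query coverage and 20% identity.
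3. For both the old and new alignments, count the sequences without a gap at each position. Verify that the repeats themselves became deeper. Loosen the coverage filter if it strips out relatives of the terminal domain.
4. Build five AlphaFold2 models per piece with eight ensemble passes, followed by Amber relaxation. Ensemble passes resample the alignment, so increasing recycles is no substitute.
5. Compare topologies among models, independent runs and your three repeat domains. Tabulate depth and pLDDT per domain for each search.
6. Simulate diffraction from any recurring fold and compare it with your fibre patterns. Check its dimensions against the micrographs, and report any mismatch.

A reproducible topology is worth keeping even with pLDDT around 50, but its individual hydrogen bonds are unreliable, so present the resulting forces as conditional on an alignment-dependent model. Experience with this approach is narrow. The extra hits may share only composition, and AlphaFold2 can produce false solenoids, which is why the experimental comparison should come before the pulling.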